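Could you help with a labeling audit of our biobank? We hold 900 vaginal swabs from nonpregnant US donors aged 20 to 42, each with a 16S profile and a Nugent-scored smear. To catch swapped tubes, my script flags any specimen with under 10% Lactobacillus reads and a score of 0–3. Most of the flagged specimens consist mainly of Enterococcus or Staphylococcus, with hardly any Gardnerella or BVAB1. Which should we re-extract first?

Hold off on re-extraction, because 0–3 is the most common score for communities dominated by either genus. The scoring rules suggest 4–6, since missing lactobacilli earn four points and cocci earn none, but actual slides tend to fall one category lower. The reason is untested. Reads are proportions, and just one to four Lactobacillus-like rods per field give a score of 2 when other scored forms are absent.

I would rebuild the audit this way.

1. Match your taxon names to the VALENCIA reference centroids, which are mean profiles of community subtypes.
2. For specimen proportions p and centroid proportions q, compute θ = Σpq / (Σp² + Σq² − Σpq). Assign the highest match, inspecting weak matches and near ties.
3. Stop flagging low scores in IV-C2 (Enterococcus) and IV-C4 (Staphylococcus). Higher scores can also be genuine.
4. Tabulate each subtype against blinded scores, counting donors as well as swabs, since evidence on these rare subtypes is thin.
5. Reread slides that conflict with their subtype, recording rods and cocci separately, before suspecting a swap.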